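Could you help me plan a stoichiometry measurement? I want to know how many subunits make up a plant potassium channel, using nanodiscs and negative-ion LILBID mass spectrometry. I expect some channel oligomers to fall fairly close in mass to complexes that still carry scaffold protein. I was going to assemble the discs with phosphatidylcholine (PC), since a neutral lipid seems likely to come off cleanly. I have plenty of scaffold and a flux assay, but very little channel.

Start with dimyristoyl phosphatidylglycerol (DMPG). Attached lipids broaden peaks and could merge the species you need to count, and a neutral headgroup buys you nothing here. Judged by peak width on empty discs, dioleoyl PC, PG and phosphatidylserine each leave about 20 lipids per scaffold at 12 nm, while DMPG leaves about half as many as dimyristoyl PC. Order the right chains. My bet is that longer or more unsaturated ones help PG hang on.

1. List the masses of all candidate oligomers with zero, one and two scaffolds. Nearly identical masses can overlap even in DMPG, so separate those with isotope labeling or a scaffold of different mass.

2. Make empty DMPG and dimyristoyl PC discs. Consider 8 nm discs if the channel fits, since they retain a few fewer of either lipid than 12 nm discs. Check homogeneity by size exclusion.

3. Prepare them at 30–50 µM in 50 mM ammonium acetate, pH 6.8. Raise the laser energy until scaffold monomers with resolved lipid adducts appear, then keep it fixed. Remake any batch showing scaffold trimers or tetramers, which signal poor assembly.

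4. Measure full widths at half maximum on a mass scale, including that of bare scaffold. Calculate N = (lipid-bearing monomer width − bare width) / lipid mass. This describes spread, so record the centroid shift too if you want a mean.

5. Reconstitute the channel in DMPG. I'd expect sharper peaks, as with proteorhodopsin, but read the widths from its own spectrum, because the counts above belong to empty discs.

6. Run your flux assay and check assembly independently, for example by crosslinking in both lipids. This is essential for a subunit count: E. coli MraY is a dimer in DMPG and a monomer in dimyristoyl PC.

If function and assembly hold, assign the stoichiometry from the DMPG spectra. If the channel needs PC, use PC and separate the troublesome species by changing the scaffold mass.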